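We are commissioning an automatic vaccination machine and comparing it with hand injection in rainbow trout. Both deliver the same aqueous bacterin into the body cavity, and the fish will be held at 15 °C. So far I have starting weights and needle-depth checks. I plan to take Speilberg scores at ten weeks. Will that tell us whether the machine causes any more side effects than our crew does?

Both methods could score near zero yet differ in side effects. Speilberg grades include pigment only at 5–6, whereas trout can develop it without adhesions, even after aqueous bacterin.

1. Above all, add separate grades for pigmentation and adhesions: 0 for none, 1 for single, 2 for moderate and 3 for extensive. Search the fat beneath the puncture.

2. Include uninjected fish and buffer controls for each delivery method, since injection itself can leave pigment.

3. Sample at three weeks too, because early reactions can fade.

4. Note distension before opening. Cut along the belly, avoiding the puncture, and log fluid and vaccine residue separately.

5. Fix the injection site with its fat, anterior kidney, spleen, liver and heart, however normal they look. Stain with hematoxylin and eosin, plus martius scarlet blue for fibrin, and read against same-day controls.

6. Compare each score within dates using Kruskal–Wallis and Dunn's tests, and report affected/examined counts.

Evidence on timing is thin, so let your own two samplings, scored blind, show what persists.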